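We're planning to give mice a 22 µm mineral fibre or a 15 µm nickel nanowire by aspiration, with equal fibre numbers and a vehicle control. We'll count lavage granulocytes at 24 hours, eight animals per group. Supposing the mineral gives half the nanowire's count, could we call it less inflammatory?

**Best answer**

Most people would ask whether equal masses conceal unequal fibre numbers, but you have matched by number.

I'd look instead at your inference from a recovered fraction to a whole organ. If the share left out varies between groups, their order can reflect recovery. Microbiologists meet this when their primers copy two related genes and they discard reads from one: species yielding mostly that gene look scarce.

Your excluded reads are the granulocytes that don't wash out. Long mineral fibres can produce heavy tissue inflammation with unimpressive lavage counts, possibly because congested areas return few cells. Nobody knows how often, but you could have the order backwards.

So the count alone wouldn't justify that claim. Add histology mice to each group now, with short-fibre and long-fibre controls. At 24 hours, fix their lungs without lavage, and score coded H&E sections of every lobe for infiltrates, early granulomas and interstitial thickening. Call the mineral milder only if the tissue agrees. If its lesions are severe, report both results and leave the ranking unresolved.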